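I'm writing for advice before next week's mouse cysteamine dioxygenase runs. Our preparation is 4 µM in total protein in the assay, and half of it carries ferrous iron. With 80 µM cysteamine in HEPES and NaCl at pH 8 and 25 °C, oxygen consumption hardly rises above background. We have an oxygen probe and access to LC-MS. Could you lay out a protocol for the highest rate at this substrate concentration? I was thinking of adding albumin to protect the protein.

The most valuable change is to make the reaction 55% glycerol. In a simple aqueous buffer, cysteamine seems to bind largely through its thiolate alone. Glycerol appears to bring the amine onto the iron too, and it raises catalytic efficiency about sevenfold. At 80 µM you should get nearly that full benefit, whereas the usual 5 or 10% supplement would offer little.

1. Prepare each 1 mL reaction from 688 µL of 80% (v/v) glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Top up with water, reserving space for the last two additions. Reduce the glycerol if your enzyme brings some along.
2. Blend until uniform and let the solution equilibrate with air at 25 °C. Oxygen enters this viscous mixture slowly, so gently aerate product incubations. For uptake readings, aerate before closing the chamber.
3. Skip the albumin, since BSA is inhibitory. So are sucrose, PEG-200, taurine and glyceraldehyde. Try any reductant or chelator separately before adopting it.
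4. Put in the enzyme, then initiate with freshly dissolved cysteamine. In v = kcat[E][S]/(KM + [S]), your [E] is 2 µM, because only ferrous protein counts. This far below KM, the half-life is 0.693/((kcat/KM)[E]). A planning value of 500 M⁻¹s⁻¹ gives about 12 minutes, compared with over an hour without glycerol.
5. Measure initial rates at 0, 40 and 55%, subtracting a no-enzyme blank for each, and adopt the fastest. The effect has little independent confirmation, and higher percentages are unexplored.
6. Verify the improvement by quantifying hypotaurine, as oxygen uptake can be uncoupled from product formation. Dilute your LC-MS samples and build a separate curve for each glycerol level to correct for ionization changes.

Hold the chosen percentage constant in later kinetic and spectroscopic comparisons.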